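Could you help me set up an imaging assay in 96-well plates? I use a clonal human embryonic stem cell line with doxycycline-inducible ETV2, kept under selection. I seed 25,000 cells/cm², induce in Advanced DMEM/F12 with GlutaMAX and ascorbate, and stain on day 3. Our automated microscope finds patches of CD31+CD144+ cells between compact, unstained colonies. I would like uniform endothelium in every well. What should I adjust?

The usual first move is to raise the doxycycline, but that leaves the likeliest cause untouched. The base medium strongly affects purity during ETV2 induction, and yours can leave most cells unconverted. Advanced DMEM/F12 contains insulin, which lowers purity, although it does not explain every difference between media.

Seed single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm². For 0.32 cm² wells, that means 32,000, 64,000 and 96,000 cells. The next day, switch the nearly confluent wells to plain DMEM/F12 with 1 µg/mL doxycycline for three days. Expect some loss, and resist rescuing the wells with ITS, N-2 or standard B-27, which all bring insulin back. Rebuild numbers after day 3 by replating on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Experience elsewhere is mixed, so include your present medium at each density. Score the fraction of nuclei belonging to double-positive cells, and look for even cobblestones without colonies.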